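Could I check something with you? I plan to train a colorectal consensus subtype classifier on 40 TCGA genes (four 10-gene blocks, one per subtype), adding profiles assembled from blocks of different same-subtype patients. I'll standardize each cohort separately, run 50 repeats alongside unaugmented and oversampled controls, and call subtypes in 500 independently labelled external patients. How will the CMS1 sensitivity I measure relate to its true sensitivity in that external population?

The main thing to separate is what affects the classifier's quality from what affects your measurement of it. Stitching blocks from different patients preserves each block's distribution within a subtype but breaks correlations between blocks, so it could erase information about stage or survival. However, you are predicting only subtype, and you are testing on real, intact patients. Any harm from stitching would lower the true and measured sensitivities together, and your controls would help reveal it. To bias the measurement, external labels would have to influence training or model selection, which your plan doesn't involve.

Separate standardization also deserves a thought, because it makes calls depend on the cohort's subtype mix. A cohort rich in CMS1 would have its CMS1 signal partly centred away. Again, that is real performance of your pipeline in that population. With 500 representative patients, the gene means are fixed to within roughly 0.05 standard deviations, so another sample would be scaled almost identically.

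Your measured CMS1 sensitivity should therefore be an approximately unbiased estimate of the true sensitivity in that population, against those reference labels and with that standardization. Its precision depends on the number of CMS1 patients. At a typical prevalence of about 15%, you would have roughly 75, so a sensitivity of 80% would carry a 95% interval of roughly nine percentage points either way. The 50 repeats average out training randomness but reuse the same patients, so base the interval on the CMS1 count or a patient-level bootstrap.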